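A microbiologist would assume that more donor bacteria deliver an editing plasmid to more recipients. But I read that recipients lacking a gene that blocks repeat mating can be mated to death. The edited fraction of survivors hides those losses.

Lung organoids offer another example. Withdrawing growth signals while adding a differentiation drug gives strong markers but, for unknown reasons, can leave few intact cells to harvest. In both, forcing the process costs product while a convenient measure looks fine.

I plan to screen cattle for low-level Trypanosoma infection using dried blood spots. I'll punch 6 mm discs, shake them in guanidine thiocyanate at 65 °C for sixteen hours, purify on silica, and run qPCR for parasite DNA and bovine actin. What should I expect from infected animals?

I too have picked a forceful setting untested, and could be beyond the best yield. Sixteen hours corresponds to excess donors or withdrawal, and actin to the flattering measure. I might get strong actin and miss infections, though I can't infer a shared mechanism.

The closest evidence is from low-density Plasmodium falciparum, whose DNA can become undetectable after this overnight treatment even as human DNA improves. Nobody knows why, and trypanosomes may differ. I'll default to one hour with immediate purification, and compare sixteen hours on three weakly positive spots per condition, in duplicate reactions. If my suspicion is right, the parasite Ct should be later or absent overnight. That Ct will decide my protocol.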